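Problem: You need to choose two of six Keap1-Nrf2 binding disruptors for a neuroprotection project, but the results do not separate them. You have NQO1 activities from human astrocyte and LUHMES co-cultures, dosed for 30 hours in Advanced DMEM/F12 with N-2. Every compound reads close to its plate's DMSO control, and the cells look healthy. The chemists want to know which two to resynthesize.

Vehicle wells in Advanced DMEM/F12 can already be at the astrocytes' Nrf2 ceiling, so even good Keap1-directed compounds may read about 1-fold. Postpone the ranking. More replicates will not help, and the rise persists without cAMP, GDNF or neurons.

Give astrocytes alone DMSO or 10 nM CDDO-Me for 30 hours in maintenance medium, your current medium and Neurobasal/B-27. Elevated DMSO readings with no further induction suggest saturation. If Neurobasal/B-27 stays near the maintenance baseline and responds, verify differentiation and induction in co-culture, where it remains unproven. Then rank the compounds again.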